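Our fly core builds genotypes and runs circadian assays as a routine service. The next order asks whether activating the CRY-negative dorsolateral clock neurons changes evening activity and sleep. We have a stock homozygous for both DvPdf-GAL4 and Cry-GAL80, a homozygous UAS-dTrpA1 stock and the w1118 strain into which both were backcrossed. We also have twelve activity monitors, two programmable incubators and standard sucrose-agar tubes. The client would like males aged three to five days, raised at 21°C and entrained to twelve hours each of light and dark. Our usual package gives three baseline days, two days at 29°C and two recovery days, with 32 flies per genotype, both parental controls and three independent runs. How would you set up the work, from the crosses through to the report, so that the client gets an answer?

Warming to 29°C will itself shift evening activity and redistribute sleep, but both parental controls experience the same shift, so your package can separate that from activation. Genetic background is a small concern after backcrossing, and dTrpA1 should be largely inactive at 21°C, which the baseline days will help confirm. Capacity is ample, since each run needs only three monitors.

The risk those controls cannot address is which neurons are being activated. Your design assumes that Cry-GAL80 follows CRY protein, but a cry promoter fragment may also be active in dorsolateral neurons with no detectable CRY. It could therefore silence the very cells the client wants, giving three reproducible negative runs that say nothing about them. Conversely, the single GAL80 copy in the offspring might leave some GAL4 activity in the PDF neurons, producing a phenotype from the wrong cells. I cannot tell whether either happens in your stock, but behavior alone would not reveal it.

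I would first obtain a UAS-GFP line, cross it to the driver stock, and stain about ten male brains for GFP, PER and CRY after your warming schedule, collecting late at night when both clock proteins are detectable. Look for roughly three GFP-positive, PER-positive, CRY-negative dorsolateral cells per hemisphere, with the ventral lateral neurons unlabeled. If that pattern is missing, tell the client a different driver is needed. If it holds, cross driver virgins to UAS-dTrpA1 males and each stock to w1118, rear and entrain at 21°C, and run your usual package with the genotypes in one incubator. Report activity profiles, evening peak timing and size, and day and night sleep as changes from each fly's baseline, accounting for run. Include the images and recovery data, and claim an effect only where the experimental flies differ from both controls in the same direction.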